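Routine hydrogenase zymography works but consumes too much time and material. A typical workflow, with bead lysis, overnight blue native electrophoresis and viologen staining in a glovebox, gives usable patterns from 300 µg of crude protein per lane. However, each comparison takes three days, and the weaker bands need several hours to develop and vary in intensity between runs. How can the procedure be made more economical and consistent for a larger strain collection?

I would screen strains in a 96-well hydrogen-dependent benzyl viologen assay, then run mini-gels on interesting ones. If every strain needs a band pattern, go straight to mini-gels.

- Lyse matched cultures in batches and freeze single-use aliquots anaerobically.
- Run 15-well native gels cold for two to three hours, first testing 25, 50 and 100 µg per lane. Switch to low-dye cathode buffer a third of the way through.
- Stain at 30 °C in a sealed vessel of hydrogen-saturated buffer, flushed at a vented station and kept under 100% hydrogen throughout. Low, fluctuating glovebox hydrogen probably slows weak bands and may hide some forms entirely, so compare both gases once on duplicate lanes.
- Use 0.5 mM benzyl viologen with 1 mM triphenyltetrazolium chloride for permanent bands, image at fixed times, and normalize to a shared reference extract.

Check that weak bands survive these changes, and enrich the relevant cell fraction if they do not.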